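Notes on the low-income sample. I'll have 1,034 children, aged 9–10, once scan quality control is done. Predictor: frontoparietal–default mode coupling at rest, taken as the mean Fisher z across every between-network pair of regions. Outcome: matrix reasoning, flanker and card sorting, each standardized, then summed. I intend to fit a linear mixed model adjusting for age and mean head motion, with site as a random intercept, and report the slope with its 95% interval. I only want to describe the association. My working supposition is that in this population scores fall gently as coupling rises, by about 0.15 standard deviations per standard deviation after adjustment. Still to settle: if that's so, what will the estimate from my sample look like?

The estimate should land near −0.15, with the summed score rescaled to unit standard deviation. The standard error is roughly 1/√1,034, or 0.03, so about 95% of such samples would give slopes between −0.09 and −0.21.

Could a few extreme children set the sign? One child four standard deviations high on both variables would move the slope by only about 0.015. Erasing it would take roughly ten, all pulling the same way, which is implausible with bounded tests, averaged connectivity and quality-controlled scans.

So the expectation holds. I should get a modest negative slope, with an interval of about ±0.06 that almost certainly excludes zero, explaining around 2% of the variance.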